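Two extra bands beneath a ribosomal RNA band look like a handy warning that a Cas13d enzyme is cutting RNAs it shouldn't. But I read that one enzyme gives no bands while upsetting many genes, possibly because it favors different substrates. The gel would acquit it.

Cells used to detect α-synuclein seeds have a similar blind spot. They can stay blank when given extract from visibly diseased mouse brain, perhaps because slow aggregates get diluted as the cells divide. In each case, being active isn't enough; the thing has to be active in the particular way the detector accepts.

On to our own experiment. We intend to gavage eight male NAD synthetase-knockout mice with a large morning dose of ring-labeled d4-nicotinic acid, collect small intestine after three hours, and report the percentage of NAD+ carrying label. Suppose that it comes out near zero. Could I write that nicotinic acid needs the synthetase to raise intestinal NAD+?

My detector accepts only synthesis that preserves the ring, much as the gel accepts only ribosomal cutting and the cells perhaps only fast growth. The chemistry is unrelated, but the error runs the same way. A pool that stayed put and a pool that swelled with unlabeled molecules would both read near zero, and I'd be claiming a dependence that isn't there.

In these knockouts the pool does swell without label. The probable explanation is BST1, which can turn labeled nicotinic acid riboside into unlabeled nicotinamide riboside by swapping in the tissue's nicotinamide, bypassing the synthetase. I'll add vehicle controls, plus wild types to confirm the tracer through M+3. I'll replace percentages with amounts per tissue mass and test the increases in M+0 and total NAD+. If they match, and both those ribosides rise, I can write that the pattern supports base exchange. Naming BST1 as responsible would require removing it too.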